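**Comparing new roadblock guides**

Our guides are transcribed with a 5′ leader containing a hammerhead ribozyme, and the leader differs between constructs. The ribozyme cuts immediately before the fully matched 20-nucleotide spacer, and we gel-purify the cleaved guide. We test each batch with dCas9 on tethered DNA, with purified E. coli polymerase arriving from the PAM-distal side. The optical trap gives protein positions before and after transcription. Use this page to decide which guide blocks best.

Ribozyme cleavage and purification leave each guide starting at its first paired base. A leader would matter if it stayed attached, because an unpaired 5′ tail raises PAM-distal read-through, probably by helping the RNA peel from the DNA. Ours are gone before dCas9 is loaded, so compare the guides directly, without leader-matched controls.

1. Set the sample size from a pilot, because small differences are costly to resolve. At 80% power and two-sided 5% significance, allow about 100 collisions per guide for 40% versus 60%, or 390 for 40% versus 50%. Use several chambers.

2. Fix chase time and GreB for all guides, because GreB itself raises read-through.

3. Stall polymerase, bind dCas9 and wash. Unzip a sample of tethers in each chamber to find the fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). Incomplete loading can otherwise resemble passage.

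4. Separately measure spontaneous loss probabilities for polymerase (r) and for dCas9 with each guide (d), since proteins also leave without colliding.

5. Chase, quench and unzip. Record U, the fraction with polymerase over 60 base pairs upstream of the target, and F, the fraction that is bare or has polymerase downstream. Score polymerases that evict dCas9 but stall as removal without read-through, because they have not passed.

6. Calculate c = 1 − U/[(A + B)(1 − r)] and q = c(1 − r) + r. These account for polymerases that never restart or that fall off.

7. Calculate read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)], so that only real collisions count.

8. Confirm that PAM-proximal read-through is near zero and that bulk run-off agrees, to catch assay faults. Then choose the guide with the lowest read-through, allowing for its uncertainty.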